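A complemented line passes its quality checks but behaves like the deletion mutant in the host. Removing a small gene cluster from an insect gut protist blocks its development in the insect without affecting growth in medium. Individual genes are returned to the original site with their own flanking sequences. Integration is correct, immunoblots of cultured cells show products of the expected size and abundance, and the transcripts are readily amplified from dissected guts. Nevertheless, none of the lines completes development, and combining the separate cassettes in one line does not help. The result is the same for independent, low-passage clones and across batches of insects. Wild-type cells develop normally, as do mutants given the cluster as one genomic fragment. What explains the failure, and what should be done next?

The cassettes probably fail to make protein in the insect, which neither culture blots nor gut RT-PCR tests. The mechanism is uncertain, but there are three candidates:

- The flanks may lack signals for expression in the insect, such as the far end of a long 3' UTR. Map transcript ends in gut parasites and restore the complete intergenic regions.
- The genes may need their native order or spacing for expression there, in which case they must stay together.
- Alternatively, the deletion may also remove an unannotated small protein or noncoding RNA. Compare the fragment with the cassettes, inspect gut-stage RNA reads across the omitted sequence, and add back any candidate.

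First, stain gut parasites by immunofluorescence when the proteins normally appear, including before the block if possible. Compare the cassette lines with wild type and the fragment rescue at identical settings, using gut-derived deletion cells for background and cultured add-backs as positive controls. Match stages by morphology.

Protein missing from a stage that expresses it in controls indicates faulty regulation, whereas normal protein in the combined-cassette line favours an overlooked product. If cells never reach the expressing stage, missing protein could be either cause or consequence of the arrest. Until you see proper expression in the gut, report that the constructs did not rescue and that each gene's sufficiency is unresolved.

Then work from the fragment that rescues, introducing early stop codons into one gene at a time. This identifies the required proteins while preserving their context. Include a version with every annotated gene disrupted, which also covers redundancy. If that still rescues, use small deletions to locate the missing element. Meanwhile, the intact fragment is a valid complementation control for the cluster.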